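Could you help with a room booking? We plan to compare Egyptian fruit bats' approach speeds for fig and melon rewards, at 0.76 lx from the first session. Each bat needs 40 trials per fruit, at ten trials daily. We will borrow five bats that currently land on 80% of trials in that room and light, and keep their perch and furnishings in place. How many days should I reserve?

Starting a study with so little to see can wreck a timetable, because acquiring a task may demand cues that repeating it doesn't. Naive Egyptian fruit bats can stall in near darkness, probably because they learn locations visually, and should be trained in a lit room before being retrained in the dim one.

That difficulty requires a location still to be learned. Your bats know this perch and already perform at the test level, so a lit stage would add nothing. Eighty trials at ten a day take eight days. Reserve those with your usual spare days, balance the order of the fruits, and start at 0.76 lx.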